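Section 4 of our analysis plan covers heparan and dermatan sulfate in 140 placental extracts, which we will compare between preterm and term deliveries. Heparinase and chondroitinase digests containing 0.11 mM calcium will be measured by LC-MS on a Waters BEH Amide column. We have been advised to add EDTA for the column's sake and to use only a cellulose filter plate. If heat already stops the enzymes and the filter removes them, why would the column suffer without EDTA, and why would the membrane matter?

The reason for the column protection is unsettled. With such digests, this column loses separation relatively quickly without EDTA and keeps it with EDTA, a finding from routine use rather than a controlled comparison. EDTA may chelate free calcium that harms the column, or it may strip or mask column and hardware metals that bind anionic disaccharides. Adding it works either way, whereas removing calcium addresses only the first possibility. Filtration is no substitute, since calcium ions cross the membrane.

The membrane matters for a separate reason, also seen at the bench. Polyethersulfone and polypropylene plates release large amounts of PEG-like polymers into water/acetonitrile, and PEG can suppress electrospray ionization. Cellulose largely avoids this contamination.

All 140 finished digests will therefore receive EDTA to 2.5 mM before being heated at 95 °C for 10 minutes. We will centrifuge them at 3364 × g for 5 minutes, pass the supernatants through a 30 kDa cellulose plate (Millipore MSUN03010) with the same spin, and mix the filtrates 1:1 with acetonitrile in glass for injection.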